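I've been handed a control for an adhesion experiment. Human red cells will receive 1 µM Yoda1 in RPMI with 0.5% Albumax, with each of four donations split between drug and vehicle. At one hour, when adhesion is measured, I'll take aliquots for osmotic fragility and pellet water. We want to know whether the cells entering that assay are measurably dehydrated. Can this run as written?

Donor variation is the obvious concern, but splitting each donation takes care of it. I pause longer over the lone early measurement, because one look can't distinguish a late response from an absent one. There is a real lag here, too. This dose dehydrates cells within 30 minutes in saline with 2 mM calcium, but takes about 6 hours in our medium, probably for want of calcium, with curves overlapping vehicle through roughly 3.

For that lag to mislead me, though, I'd have to be claiming something about what the cells eventually do. My question concerns their state at one hour, in this medium, and that is exactly what I'm measuring. Water lost later can't change it.

I'll run it as written, drawing the aliquots as the adhesion assay starts. I expect no measurable difference, and will report the result as hydration at one hour.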